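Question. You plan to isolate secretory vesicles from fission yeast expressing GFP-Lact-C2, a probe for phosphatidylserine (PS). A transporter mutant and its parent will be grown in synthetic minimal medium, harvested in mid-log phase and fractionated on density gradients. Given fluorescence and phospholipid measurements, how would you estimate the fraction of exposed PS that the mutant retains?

Model answer. A bulk signal is standing in for one component, and will overstate it if anything else registers. Total iron, for instance, overstates the mass of acid-etched magnetic nanoparticles because dissolved iron counts too. Here, fluorescence unrelated to PS would be counted as retained PS, hiding part of the defect.

Budding yeast vesicles have an unexplained, medium-dependent Lact-C2 background, perhaps two-thirds of the normal signal in synthetic medium, so a modest fall can mean almost total loss. In fission yeast this is only a suspicion. To settle it, I would prepare vesicles from a PS synthase deletion, the equivalent of cho1Δ, expressing the same probe. All strains would share one ethanolamine-supplemented medium. Using fluorescence per phospholipid, I would report (mutant − PS-free)/(parent − PS-free), with its uncertainty across independent preparations.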